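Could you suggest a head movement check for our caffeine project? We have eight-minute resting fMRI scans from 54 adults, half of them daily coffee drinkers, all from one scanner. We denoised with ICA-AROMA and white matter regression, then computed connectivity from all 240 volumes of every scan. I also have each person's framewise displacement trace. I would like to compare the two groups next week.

The usual check correlates each connection with mean framewise displacement across participants, and its flaw is that it can miss the effects of scrubbing. When frames are discarded, connectivity may depend on how many each person lost, so the number scrubbed and proportion retained need testing too. You used all 240 volumes, so nobody lost data and your means include the worst movements. Go ahead with the usual check. Shuffle mean displacement across participants to build a null distribution, aim for over 95% overlap with the observed correlations, and revisit denoising if it falls short.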